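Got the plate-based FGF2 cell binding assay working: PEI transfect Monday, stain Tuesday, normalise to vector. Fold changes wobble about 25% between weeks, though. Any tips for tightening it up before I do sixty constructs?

I'd first check what PEI does to your baseline. PEI complexes drive uptake of the heparan sulfate that FGF2 needs, so your vector signal may drop by a different amount each week. Normalising won't cancel this, and a construct that limits the loss can look like a hit. Compare untouched wells with vector delivered by PEI and by Lipofectamine at 24, 48 and 72 hours, since lipids can bind heparan sulfate too. Screen with whichever reagent matches untouched cells, at the earliest time when they agree and expression is good.

Then tighten the rest:

1. Standardise transfection with one reagent batch, a fixed ratio and complexing time, and similarly prepared DNA. Change the medium after about six hours.
2. Seed counted cells within a narrow passage range, aiming for about 80% confluence at staining. Fill edge wells with PBS, and use poly-D-lysine if cells wash off.
3. Freeze single-use aliquots of one FGF2 lot with BSA. Bind cold for a fixed time to limit uptake, at a concentration below saturation.
4. Give every plate six scattered vector wells, untouched cells, a reference construct and a heparinase or soluble heparin control. Noise in the vector mean affects every fold change.
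5. Subtract background and correct for cell number with a nuclear stain before normalising.

A 25% wobble is workable if you're after twofold effects. Run the sixty in triplicate in three separate weeks, shuffle their positions, and analyse log fold changes with plate as a blocking factor. Check that increases also exceed untouched cells, and confirm hits without PEI, by electroporation or stable expression.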